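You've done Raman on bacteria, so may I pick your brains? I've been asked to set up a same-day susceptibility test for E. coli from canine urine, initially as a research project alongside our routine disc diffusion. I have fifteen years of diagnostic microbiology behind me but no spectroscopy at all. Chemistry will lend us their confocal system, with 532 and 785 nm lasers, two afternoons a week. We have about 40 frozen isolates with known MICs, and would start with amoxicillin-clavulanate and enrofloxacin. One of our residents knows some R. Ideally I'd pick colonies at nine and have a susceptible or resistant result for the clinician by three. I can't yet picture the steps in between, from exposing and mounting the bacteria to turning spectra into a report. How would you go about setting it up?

I'd use heavy water labelling. Bacteria that stay active despite the antibiotic incorporate deuterium, producing a distinct band at 2040 to 2300 cm⁻¹.

At nine, suspend colonies in Mueller-Hinton broth with each drug at concentrations spanning its breakpoint. After an hour at 37°C, add D₂O to 40%, maintaining drug concentrations, and incubate two more hours. Include drug-free controls with and without D₂O.

Wash twice in water, dry onto aluminium-coated slides and record 20 spectra per condition, starting at 532 nm, 3 mW and 10 seconds.

Your resident can subtract baselines and calculate CD/(CD+CH), taking CH at 2800 to 3100 cm⁻¹, relative to the labelled control. Set cutoffs against your MICs, then validate on fresh isolates before reporting.

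Pilot four isolates first, as enrofloxacin stops metabolism slowly and may need longer preincubation.

If you try going label-free, amoxicillin can shift susceptible cells' spectra in opposite directions, so averages may falsely suggest resistance. Plot individual cells minus their same-day control mean to check whether your drugs do this. If so, classify each with a radial-kernel support vector machine and take a majority vote.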